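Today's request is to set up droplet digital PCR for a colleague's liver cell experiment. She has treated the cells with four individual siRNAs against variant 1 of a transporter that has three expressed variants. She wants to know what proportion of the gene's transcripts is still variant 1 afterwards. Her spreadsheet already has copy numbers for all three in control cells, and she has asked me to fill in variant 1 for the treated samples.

Silencing one variant often pushes its siblings above or below control, even though they lack the matching sequence. The shift is repeatable, its direction depends on the siRNA, and it is usually smaller than the target's. Counting droplets won't change that biology, so borrowing her control counts for variants 2 and 3 could give me the wrong denominator.

I'll count all three under every siRNA, normalise to a reference transcript, and calculate each proportion from that sample's own total. I'll also report each variant relative to control across three transfections.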